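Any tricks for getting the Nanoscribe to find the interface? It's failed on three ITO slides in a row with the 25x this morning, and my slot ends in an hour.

First check that the ITO side faces the objective, with the resin on it. An upside-down slide is my best bet, because IP-S and bare glass have too little refractive index contrast for the finder. Touch multimeter probes to a dry corner: the ITO side typically reads hundreds of ohms, while glass reads open circuit. If all three came from one box, they may all have gone in the same wrong way.

If the side is right, work through these:

1. Check the setup, which takes two minutes. Confirm that the software has the 25x, the correct holder and the position your slide actually occupies. Make sure the objective's collar is at the mark for your resin, as the last user may have moved it.
2. Look for bubbles or poor contact. A dark edge or moving shadow in the live camera is the giveaway. Lower the objective, add a fresh, generous drop of resin and approach again.
3. Check the mounting. The slide should lie flat in the correct recess, taped at the edges with nothing underneath, or its surface may fall outside the search range.
4. Inspect the lens. Leftover or cured resin can weaken the signal on every slide. Clean it by your facility's procedure, let the solvent dry, and leave anything hardened to the staff.
5. Restart NanoWrite and try a slide from a box that has worked recently. If that also fails, call the tool owner, since the fault is probably in the finder or its settings.

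With half an hour left, switch to finding the surface manually if you're trained to. Put a small marker line or scratch on the ITO beside the print area, focus on it slowly, and disable automatic interface finding in the job. Start the print 2 to 3 µm into the substrate so that it anchors, and try a small test block first. Don't drive upwards blindly, because you can crash the objective into the slide.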